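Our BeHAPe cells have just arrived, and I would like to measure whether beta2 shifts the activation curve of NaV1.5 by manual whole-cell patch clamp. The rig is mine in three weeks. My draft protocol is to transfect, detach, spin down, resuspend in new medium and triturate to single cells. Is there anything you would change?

Yes. New medium and trituration both make this line bleb, which can stop seals forming. Start conditioned medium today: leave a confluent culture in IMDM with 10% serum for one more week, then filter the medium at 0.22 µm and chill it. The day before patching, lift with Versene, wash and resuspend in conditioned medium, and pass the cells through 10 µm mesh, barely pipetting. Plate sparsely in the same medium. Allow each dish roughly 30 minutes in bath. Support is only qualitative, so confirm that your cells look smooth.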